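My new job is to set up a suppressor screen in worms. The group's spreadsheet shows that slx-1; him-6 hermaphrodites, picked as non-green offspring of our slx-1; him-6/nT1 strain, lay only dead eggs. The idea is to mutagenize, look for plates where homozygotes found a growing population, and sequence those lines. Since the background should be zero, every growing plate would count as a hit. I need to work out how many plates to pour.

The whole screen rests on a zero obtained through nT1. A parental balancer can affect apparent viability even in homozygotes that lack it, and this genotype gives roughly 15–20% hatching when derived from hT2. My hits might therefore need no suppressor at all. Before pouring anything, I will build slx-1/hT2; him-6, score hatching from first-generation non-green hermaphrodites, and try propagating them unmutagenized, genotyping the survivors. The discrepancy is unexplained and thinly studied, so this check matters. If the line persists, I must screen for improved viability over that measured baseline.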